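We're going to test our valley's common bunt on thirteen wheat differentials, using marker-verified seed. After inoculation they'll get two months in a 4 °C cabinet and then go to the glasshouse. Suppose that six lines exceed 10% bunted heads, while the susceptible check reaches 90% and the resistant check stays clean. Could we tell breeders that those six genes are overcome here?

Mixed-up seed would be most people's first question, but your markers answer it.

My concern is the leap from a contrived environment to a working one. Attacks that succeed in the former often fall short in the latter. Microbiologists see this with targocil, which halts Staphylococcus aureus in broth yet can let its target wall polymer accumulate in serum at far higher doses. That gap is unexplained.

In your case the fungus gets the flattering test. Extended steady cold probably favours infection and undermines some resistances, so your six may well include genes that protect crops. Good checks won't reveal this, because lines at the extremes barely move.

You could report only six unconfirmed indoor failures, since the 10% criterion belongs to field trials. Sow all thirteen outside in autumn, when the soil is 5–10 °C, with the same spores at about 0.75 g per 100 g of seed. Use at least two randomized blocks, around 140 plants per plot, and two seasons. Announce as overcome just those genes that repeatedly top 10% there.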